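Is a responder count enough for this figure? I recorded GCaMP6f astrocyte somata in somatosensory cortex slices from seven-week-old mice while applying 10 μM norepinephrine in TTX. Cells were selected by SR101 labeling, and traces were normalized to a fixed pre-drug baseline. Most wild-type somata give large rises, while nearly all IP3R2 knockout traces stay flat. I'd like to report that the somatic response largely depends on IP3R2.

Yes, counting is enough. It misleads when knockouts keep a smaller, sustained response that still crosses threshold, as can happen in the ventral tegmental area. Evidence there is limited, and labs differ even over wild-type responses, so those need checking locally.

Your slices are cortical, where deleting IP3R2 largely silences somata. Your controls respond, and your fixed baseline would have preserved any plateau. Count cells exceeding their baseline mean by four standard deviations, calculate the percentage per mouse, and compare genotypes. Show representative traces and state your conclusion about somata as planned.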